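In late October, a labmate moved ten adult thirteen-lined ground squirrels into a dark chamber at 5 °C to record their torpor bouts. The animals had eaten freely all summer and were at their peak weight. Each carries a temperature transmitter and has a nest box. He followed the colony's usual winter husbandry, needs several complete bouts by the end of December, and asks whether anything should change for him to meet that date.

Nothing needs to change. Plentiful food delays hibernation in Syrian hamsters, which are facultative hibernators and can take three months to begin unless their ration is stepped down after cold acclimation. His animals, however, are thirteen-lined ground squirrels. They fatten and hibernate on an internal annual rhythm, and by late October they are ready, so no staged shortage is needed. He should continue the usual husbandry and welfare checks, expect torpor within days to a few weeks, and confirm spontaneous arousals from the temperature traces.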